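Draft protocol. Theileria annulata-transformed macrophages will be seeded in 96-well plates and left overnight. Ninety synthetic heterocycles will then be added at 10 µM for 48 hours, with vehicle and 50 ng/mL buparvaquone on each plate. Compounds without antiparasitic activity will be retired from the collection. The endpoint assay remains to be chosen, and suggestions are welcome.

Comments. Negatives will be final, so the endpoint mustn't depend on a dramatic outcome that real effects can lack. Counting dead neurons in young APOE4 worms, for example, misses damage that appears, for unknown reasons, as bent axons. Waiting for macrophages to arrest or die could similarly retire good compounds.

Host growth can stay normal for days while Theileria load falls about as much as under buparvaquone, so measure the parasite itself.

1. Stain every treatment with DAPI and for H3K18me1, with no viability prescreen.
2. Count host cells, and parasite nuclei in at least 50 cells per condition, in three experiments.
3. Keep compounds that put nuclei per cell three standard deviations below vehicle, even when host numbers are normal.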